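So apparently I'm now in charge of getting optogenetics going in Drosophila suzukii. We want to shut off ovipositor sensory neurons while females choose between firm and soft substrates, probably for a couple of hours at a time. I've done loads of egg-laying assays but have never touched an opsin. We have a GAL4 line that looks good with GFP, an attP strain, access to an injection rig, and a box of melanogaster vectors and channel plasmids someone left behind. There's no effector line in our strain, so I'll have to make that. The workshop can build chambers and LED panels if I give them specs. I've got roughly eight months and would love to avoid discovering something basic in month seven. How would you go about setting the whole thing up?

I'd make UAS-GtACR1 and establish early that it silences these neurons for two hours, which is your biggest biological risk.

1. In month one, sequence the plasmids and clone fluorescently tagged GtACR1 into a UAS/attB vector. Make both 20xUAS and 5xUAS versions, since strong expression of some opsins can impair unlit flies and rebuilding takes months. Confirm your phiC31 source and marker, since mini-white needs a white-eyed background. Build HcKCR1 too, because chloride channels can excite some sensory neurons, and Kir2.1 as a light-independent fallback. For HcKCR1, use 20xUAS with trafficking and ER-export signals, which works in melanogaster. Check GAL4 expression in the CNS.
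2. During months two to four, inject several hundred embryos per construct and establish lines.
3. Meanwhile, order shallow, ventilated chambers with infrared imaging and heat-sinked, dimmable 525 nm LEDs delivering about 1 to 100 µW/mm² evenly across both substrates. Confirm that wild-type females still lay and choose normally under light, with warming below 1°C.
4. In month five, check expression and feed mated females 0.5 to 1 mM all-trans retinal for three to five days in darkness. If unlit laying or preference differs from both parental controls, exclude stray light, then lower expression. Find the lowest effective intensity and verify silencing early and late in the session, ideally by recording. Line up a physiologist now.
5. Use months six and seven for experimental flies and both parental controls, lit and unlit, swapping substrate sides. Keep month eight spare.

Score total eggs alongside preference, since silencing may suppress laying. If melanogaster has a comparable driver, rehearse with existing GtACR1 stocks while your lines grow.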